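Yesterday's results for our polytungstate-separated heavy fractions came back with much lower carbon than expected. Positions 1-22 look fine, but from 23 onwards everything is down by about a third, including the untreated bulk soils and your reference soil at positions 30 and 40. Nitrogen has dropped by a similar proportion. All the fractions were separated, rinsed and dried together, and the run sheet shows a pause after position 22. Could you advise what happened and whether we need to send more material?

This looks like a fault in our analytical run, so please don't send more material yet or use any results from position 23 onwards. The reference soil and untreated bulk soils never met polytungstate, yet they dropped by the same amount as your fractions, which rules out your separation as the cause of the drop.

The likeliest explanation is a leak introduced during the pause, for example at the autosampler or a seal opened to remove ash or change a trap. Losing part of the combustion gas would lower carbon and nitrogen together. The next possibility is that the carrier flow or detector response changed on restarting, so the earlier calibration no longer applied. Less likely, a different calibration or incorrect weights were applied to the second part of the run. Poor combustion fits less well, as it would usually give more erratic results and alter the C:N ratios.

To tell these apart, we'll find out what was done during the pause and compare the raw peaks on either side. Smaller peak areas per milligram, particularly with shifted retention times or a changed baseline, would indicate a leak or flow problem. Normal areas would point to the calculation, which we could correct without using more sample. We'll also check the recorded weights and balance, and that the capsules stayed in step with the sample list.

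Unless it is purely a calculation error, we'll leak-test, recalibrate and confirm that the reference soil reads correctly, then rerun everything from position 23. We'll include a few samples from positions 1-22 to confirm that those results stand. Please don't scale the low values up, as two reference measurements can't show that the loss was constant for every sample.

The original capsules were consumed, so we'll check how much of each sample remains and tell you if any are short. About 100 mg of dried, ground material would normally cover duplicates. Keep any spare in the meantime, but there is no need to repeat the fractionation.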